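Adding arginine is meant to rescue a purified protein that has gathered into droplets. It may work by competing for the contacts that hold them together. But droplets that dissolve readily after an hour can resist the next day, because they mature while they stand. Any assembly whose molecules can still rearrange may change its behaviour with no change in its ingredients.

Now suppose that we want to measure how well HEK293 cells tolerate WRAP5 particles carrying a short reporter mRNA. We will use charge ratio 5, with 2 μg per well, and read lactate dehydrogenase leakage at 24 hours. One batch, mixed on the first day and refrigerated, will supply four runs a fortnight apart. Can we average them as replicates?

Our particles, like those droplets, are held together loosely and given time to settle. The first run gets new ones and the last gets six-week-old ones. Which way will that push us? Droplets can't tell you, but in HeLa cells, limited evidence says that fresh particles at this dose cause substantial leakage, while those kept 30–90 days at 4 °C cause little and still express well. Free peptide is probably being used up. For HEK293 we can only suspect the same, in which case our average would blend a harsh reagent with a mild one.

So treat storage time as part of the formulation. Mix a separate batch 30 days before each run, and keep it at 4 °C. Put fresh particles on each plate too, measure leakage and expression for both, and average only within an age.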